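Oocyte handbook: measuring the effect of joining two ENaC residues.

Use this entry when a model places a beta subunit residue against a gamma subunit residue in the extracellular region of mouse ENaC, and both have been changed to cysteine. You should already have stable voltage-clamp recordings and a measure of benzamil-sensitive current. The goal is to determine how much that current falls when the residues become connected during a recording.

1. Include wild type and both single mutants throughout. Peroxide can inhibit through one cysteine, so wild-type normalization alone can overstate linking.
2. Perfuse 1 µM copper sulfate for about 40 seconds, which can link without inhibiting controls. Verify this at every site, because supporting evidence is narrow.
3. Wash, then give 10 mM DTT for one minute. Linking should withstand washing but reverse with DTT.
4. Treat other oocytes with 0.045% peroxide for three minutes, wash, then reduce. Extra, irreversible single-mutant loss indicates side oxidation.
5. Report the effect from the reagent that best spares the controls, since it needs the least correction.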